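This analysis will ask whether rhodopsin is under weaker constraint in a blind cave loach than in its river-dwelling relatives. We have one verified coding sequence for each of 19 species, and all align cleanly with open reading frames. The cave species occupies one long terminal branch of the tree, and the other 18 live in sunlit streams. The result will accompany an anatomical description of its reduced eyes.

The standard approach is to label all cave branches as test and run RELAX once against the surface relatives. That can mislead when the test set holds several lineages, since they must share one selection parameter and one may conceal an opposite shift in another. Such a set needs its major subclades tested separately. Here it consists of a single branch, so no lineages are pooled and the standard run is appropriate.

We will label the cave branch as test and the stream branches as reference. The model is ω(test) = ω(reference)^K, with ω denoting dN/dS. We will compare it with the null model of K = 1 by a likelihood ratio test at the 0.05 level, and check the direction against branch-model dN/dS.

A significant K below 1 will be reported as relaxation, without implying that the pigment has stopped working. A significant K above 1 will be reported as intensification. Because one branch supplies limited information, a nonsignificant result will leave the question open.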